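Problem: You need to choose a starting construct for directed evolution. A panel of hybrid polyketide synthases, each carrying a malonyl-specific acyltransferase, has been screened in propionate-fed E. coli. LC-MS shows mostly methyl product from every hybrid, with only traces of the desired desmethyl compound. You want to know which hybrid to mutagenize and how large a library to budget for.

Solution: Retest before buying a library, because the enzymes may already be selective. These cells have so little malonyl-CoA relative to methylmalonyl-CoA that a good swap can yield mostly methyl product. Express the malonate importer MatC and the ligase MatB, and add 20 mM neutralized sodium malonate alongside 20 mM propionate at induction. This can shift the ratio over a hundredfold, though domains may differ. Confirm that desmethyl titre rises above controls lacking the genes or malonate. Evolve for selectivity only if methyl product still dominates after malonyl-CoA has demonstrably increased.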